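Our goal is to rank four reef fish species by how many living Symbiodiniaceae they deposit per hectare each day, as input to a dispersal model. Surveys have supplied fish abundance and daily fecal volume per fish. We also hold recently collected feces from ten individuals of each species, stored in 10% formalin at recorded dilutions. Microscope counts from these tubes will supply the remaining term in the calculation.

The ranking depends on live density, and counting intact cells could favor species that pass many dead ones. We will therefore stain the preserved suspensions in 0.16% trypan blue for five minutes. Despite formalin, cells fixed alive reportedly remain golden-brown, while those already dead turn blue. Because validation is sparse, similarly fixed and stored healthy and heat-killed controls must first separate. Daily deposition equals brown cells per milliliter in the chamber × total fixative and stain dilution × daily fecal milliliters per fish × fish per hectare. This estimates delivery of live cells without proving they can multiply.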